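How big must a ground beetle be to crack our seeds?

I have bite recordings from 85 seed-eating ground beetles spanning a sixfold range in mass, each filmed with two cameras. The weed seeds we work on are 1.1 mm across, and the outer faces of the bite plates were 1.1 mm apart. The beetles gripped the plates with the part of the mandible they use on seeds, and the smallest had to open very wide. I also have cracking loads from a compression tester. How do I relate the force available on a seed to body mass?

Regress the forces you measured on mass, without adjusting for opening angle.

Angle would need attention if you wanted the greatest force each beetle could produce at any gape. Fixed plates can put different sizes at different distances from their best angle, and that best angle may itself vary with size. You would then estimate it for each size class before converting anything to peak force.

However, your plates are as thick as your seeds and are gripped in the same place. Each beetle was therefore tested at the angle it must use when feeding. If a small beetle loses force by stretching around the plates, it loses that force on the seed too. Converting to peak would credit it with strength it cannot apply there.

Here is how I would proceed.

1. Check the calibration, including whether the sensor's response depends on where the plate is loaded.

2. Use the two camera views to find the angle between the bite direction and the sensing axis, and divide each reading by its cosine. Keep the force at the actual contact point, because that is where the seed sits.

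3. Keep the strongest valid bite from each beetle, using a similar number of attempts for all of them.

4. Fit log F = a + b log M, where F is force and M is mass. Check the residuals for curvature, since a straight line may not hold among the smallest beetles.

5. If the line is adequate, insert the cracking load C and solve log M = (log C − a)/b. Bootstrap both beetles and seeds for an interval, and avoid extrapolating beyond your measured masses.

6. Offer seeds to beetles on either side of that mass, because mandibles may crack a seed at a different load than your tester does.

Describe b as the scaling of bite force on a 1.1 mm object, so that readers know exactly what it measures.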